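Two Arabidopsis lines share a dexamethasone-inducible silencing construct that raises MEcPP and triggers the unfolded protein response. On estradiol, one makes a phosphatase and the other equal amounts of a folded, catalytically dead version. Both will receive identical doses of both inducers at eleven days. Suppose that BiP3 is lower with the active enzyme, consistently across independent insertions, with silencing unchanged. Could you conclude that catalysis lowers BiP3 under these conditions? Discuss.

Model answer. A chemical is used to switch on a protein, which raises the possibility of mistaking the chemical's effects for the protein's. That mistake requires exposure to differ between the groups compared. It arises when a single line is tested with and without estradiol, because estradiol can itself dampen MEcPP-triggered BiP3 induction, even without an estradiol-inducible construct or any change in silencing or MEcPP. That design needs the parent on both inducers before it needs unstressed baselines.

Here, however, both groups receive the same estradiol and make the same amount of protein. Estradiol may well lower BiP3 in both, but cannot by itself open a gap between them. Compare the lines directly as planned, and conclude that catalytic activity lowers BiP3 under these conditions.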